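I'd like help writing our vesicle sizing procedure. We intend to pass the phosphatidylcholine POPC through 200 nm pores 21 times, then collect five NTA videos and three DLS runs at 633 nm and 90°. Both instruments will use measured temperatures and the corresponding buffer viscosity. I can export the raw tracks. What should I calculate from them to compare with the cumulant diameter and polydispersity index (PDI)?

A viscosity error would be most people's first thought, but your settings take care of that.

What remains is comparing a head count with a signal-weighted average. It is tempting to rescale the count by signal strength, but when the signal peaks at intermediate values, outlying members lose their say. Thin-shell scattering in your geometry peaks around 215 nm and disappears around 335 nm. This is probably why intensity-converted NTA typically has a relative variance some 40% lower than PDI, enough for your procedure to pass a polydisperse batch.

Specify unconverted, number-weighted statistics, as conversion brings the means no closer overall. Recover the distribution by iterative maximum likelihood, because sizing tracks directly usually inflates the variance. With pᵢ as the fraction of vesicles at diameter dᵢ, calculate m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². Expect m to range from about the cumulant diameter to 20% below it, and RV usually to sit within 0.05 of PDI on either side. Require users to consider RV and PDI together before calling a batch uniform.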